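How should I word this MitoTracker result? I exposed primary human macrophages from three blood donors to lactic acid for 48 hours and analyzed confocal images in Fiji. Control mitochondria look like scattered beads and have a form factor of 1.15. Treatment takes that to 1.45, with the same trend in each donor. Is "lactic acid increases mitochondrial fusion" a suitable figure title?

Use "mitochondria become less circular" until you have measured their size separately. Your beads start near the lowest possible score, so sprouting a bud during division raises form factor too. They could be breaking up.

Get electron micrographs at 48 hours and measure the widest tip-to-tip distance of around 100–150 mitochondria in each group, covering all three donors. Plot the distributions and donor averages. A shift toward smaller profiles earns the title "consistent with fragmentation," while longer profiles together with continuous tubules justify "elongation."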